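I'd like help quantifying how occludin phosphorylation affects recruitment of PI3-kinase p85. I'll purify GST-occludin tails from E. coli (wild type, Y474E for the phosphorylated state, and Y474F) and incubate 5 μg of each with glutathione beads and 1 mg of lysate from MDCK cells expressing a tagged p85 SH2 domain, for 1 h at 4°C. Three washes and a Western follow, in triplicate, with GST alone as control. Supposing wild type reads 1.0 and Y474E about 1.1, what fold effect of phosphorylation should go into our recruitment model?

An SH2 domain binds phosphotyrosine in a deep pocket, where the aromatic ring positions a doubly charged phosphate against a conserved arginine. Glutamate is shorter, carries one charge and has no ring, so it generally cannot substitute. Your wild-type tail from ordinary E. coli will also lack tyrosine phosphorylation, and an hour in cold lysate without added ATP is unlikely to supply much.

All three baits are therefore effectively unphosphorylated as far as p85 is concerned. Readings of 1.0 and 1.1 are what you would expect even if real phosphorylation increased binding enormously, and triplicates will only make that uninformative comparison more precise.

Instead, phosphorylate wild-type and Y474F tails with c-Src and ATP, confirm modification at Y474, and repeat the pull-down with vanadate present, alongside mock-treated tails. For a modelling parameter, measure the affinity of purified SH2 domain for matched Y474 and phospho-Y474 peptides.

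No fold effect from this experiment should go into the model. The 1.1 describes the glutamate substitution, and the effect of phosphorylation remains unmeasured.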